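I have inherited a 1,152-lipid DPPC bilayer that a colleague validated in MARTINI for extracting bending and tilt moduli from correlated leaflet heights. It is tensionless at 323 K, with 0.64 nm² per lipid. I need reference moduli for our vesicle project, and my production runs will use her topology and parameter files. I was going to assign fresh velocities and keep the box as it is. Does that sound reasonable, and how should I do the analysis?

Yes, keep the box. An inherited size becomes a problem when a new force field or composition lowers qd, the wavevector above which the leaflets stop undulating together. Moving DPPC to CHARMM36, for example, lowers it from about 1.1 to 0.82 nm⁻¹ and nearly doubles the lipids required. You are using the same lipid with the same MARTINI files, so her validation applies.

1. Equilibrate with your new velocities at zero tension, and discard frames until the area settles. The side should be near L = √(1,152 × 0.64/2) = 19.2 nm.

2. List q = (2π/L)√(i² + j²) for integer i and j, keeping nonzero values below 0.9qd, or about 0.99 nm⁻¹. You have 0.33, 0.46, 0.65, 0.73 and 0.93 nm⁻¹, plus one at the edge. That is enough for three parameters.

3. In each production frame, Fourier transform the surfaces defined by the upper and lower phosphate beads. Average over frames to obtain C(q) = Re⟨h₊(q)h₋(q)*⟩.

4. Fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴] for the bending modulus κ, the tilt modulus κθ and qd. Update the window from the result and confirm that more than three magnitudes remain.

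5. Estimate uncertainty from the spread among wavevectors of equal magnitude and from changes to the fitted range. Extend the run if equivalent directions disagree by more than you can tolerate. Some trade-off between κθ and qd is normal for pure DPPC.

Expect κ of roughly 30 kT and κθ of roughly 120 mN/m. Label them as MARTINI values when you pass them to the vesicle project, since the tilt modulus in particular depends on the model.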